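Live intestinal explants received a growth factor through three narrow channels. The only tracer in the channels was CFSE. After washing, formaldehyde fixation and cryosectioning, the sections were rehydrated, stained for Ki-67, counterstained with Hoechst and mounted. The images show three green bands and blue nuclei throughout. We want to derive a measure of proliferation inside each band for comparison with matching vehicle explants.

The bands come from CFSE, which attaches covalently to cellular proteins. A final image reflects initial delivery plus any later movement of the label. When Hoechst or SYTOX Green marks delivery in live tissue, wetting the sections can spread it to every nucleus, so the map must be recorded dry. Here, fixation holds the labeled proteins in place, and Hoechst is only a counterstain.

It follows that the mounted images locate delivery. Center strips of equal width and depth on the green bands, calculate Ki-67-positive area divided by tissue area, and compare with vehicle strips.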